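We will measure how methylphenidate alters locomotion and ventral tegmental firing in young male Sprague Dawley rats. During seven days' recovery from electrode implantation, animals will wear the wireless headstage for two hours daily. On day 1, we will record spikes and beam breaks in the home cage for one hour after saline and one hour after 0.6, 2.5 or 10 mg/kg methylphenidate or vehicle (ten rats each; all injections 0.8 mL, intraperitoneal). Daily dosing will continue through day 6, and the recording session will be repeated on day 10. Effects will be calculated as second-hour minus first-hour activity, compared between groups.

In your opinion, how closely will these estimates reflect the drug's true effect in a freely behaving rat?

The main question for a freely behaving measurement is whether carrying the headstage alters movement or stresses the animals enough to change their drug response. Here it is wireless, the rats have worn it for a full session's length daily for a week, and recording takes place in the home cage. Any remaining burden is present in both hours and all groups. It would have to change the response to methylphenidate itself to bias the comparison, and there is little reason to expect that after habituation.

The saline hour accounts for each rat's baseline, while the vehicle group captures the second injection and the usual decline in activity over a session. Ten rats per group should resolve substantial effects, with the rat as the unit of analysis for firing, although the response to 0.6 mg/kg may be small.

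The vehicle-adjusted estimates should closely reflect the drug's effect on locomotion and recorded ventral tegmental firing, giving the initial response on day 1 and the response after repeated exposure on day 10.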